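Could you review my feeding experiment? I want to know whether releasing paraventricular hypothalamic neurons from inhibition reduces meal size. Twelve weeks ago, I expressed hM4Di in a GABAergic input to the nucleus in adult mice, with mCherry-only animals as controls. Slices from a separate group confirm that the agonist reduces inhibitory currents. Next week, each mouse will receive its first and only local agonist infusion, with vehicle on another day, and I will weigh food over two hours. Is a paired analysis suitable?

Late physiology can reflect a lesion when adult neurons have gone without inhibition for weeks, as can happen eight to twelve weeks after GABA-A γ2 deletion. Such experiments need survival checks through the endpoint. Your mice have carried the receptor for twelve weeks, but it needs the agonist to suppress the input, and they get one dose. There is no sustained disinhibition, so your usual design is appropriate.

Counterbalance the order of agonist and vehicle, leaving several days between sessions. Habituate the mice to handling, and keep the time of day and prior food access the same. Give the mCherry controls identical infusions to detect effects of the drug itself.

For each mouse, subtract vehicle intake from agonist intake. Compare those differences between the two virus groups, and report the effect with a confidence interval. Record individual meals if you want meal size as well as total intake. Confirm expression and cannula placement afterward. A reduction specific to hM4Di mice can be read as an acute effect of suppressing that input.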